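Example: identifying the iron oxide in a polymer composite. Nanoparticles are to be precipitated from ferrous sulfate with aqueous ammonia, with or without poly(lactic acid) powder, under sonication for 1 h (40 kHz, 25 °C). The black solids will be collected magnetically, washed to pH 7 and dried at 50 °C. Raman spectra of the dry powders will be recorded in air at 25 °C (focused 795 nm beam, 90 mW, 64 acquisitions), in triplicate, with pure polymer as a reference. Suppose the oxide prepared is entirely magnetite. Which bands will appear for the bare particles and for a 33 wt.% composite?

The oxide starts as magnetite, whose spectrum has a main band near 668 cm⁻¹ and weak ones near 540 and 310 cm⁻¹. Magnetic collection leaves behind any uncoated polymer, and washing removes ammonium sulfate. Drying at 50 °C may convert a surface layer to maghemite, but that would mostly add a shoulder near 700 cm⁻¹.

The larger risk comes under the laser. Magnetite absorbs at 795 nm, and a dry nanopowder conducts heat poorly. A few hundred degrees in air converts it through maghemite to hematite, and around a milliwatt in a microscope focus can suffice. At 90 mW, even a spot tens of micrometres wide should reach such temperatures. Conversion is irreversible, so the 64 acquisitions will mostly record the product, and triplicates will agree.

The polymer is unlikely to prevent this. A 33 wt.% loading is roughly 10% by volume, still strongly absorbing, and poly(lactic acid) is an insulator that melts by about 175 °C. It may delay oxygen access, but can also degrade. The pure polymer barely absorbs, so that reference will survive and give no warning.

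The bare particles should therefore show mainly hematite, near 225, 290, 410, 500 and 610 cm⁻¹, broadened and shifted downward by heat. The composite will probably show hematite too, perhaps with residual magnetite or maghemite at 670–720 cm⁻¹, weakened polymer bands near 873, 1455 and 1770 cm⁻¹, or carbon near 1350 and 1590 cm⁻¹. To see the magnetite actually prepared, start near 0.1 mW on fresh spots, acquire for longer, and confirm that successive spectra do not change.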